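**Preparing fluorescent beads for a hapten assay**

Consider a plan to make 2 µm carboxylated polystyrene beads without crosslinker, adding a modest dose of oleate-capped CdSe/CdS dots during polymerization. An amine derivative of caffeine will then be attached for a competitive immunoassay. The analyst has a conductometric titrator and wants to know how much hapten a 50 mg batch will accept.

The telling detail is that the beads are carboxylated and non-crosslinked. In such particles, dots added during polymerization finish on or just under the surface, and small-amine coupling is about a third lower than in dot-free beads. The titrated carboxyl content nevertheless increases, so the titrator would suggest a gain where there is a loss.

Capacity is therefore determined on the dot-containing batch with a releasable reporter. Treat 5 mg with excess EDC/sulfo-NHS in MES (pH 5, 1 hour), followed by 0.2 µmol of the disulfide-bearing amine N-APPA in phosphate (pH 8, overnight). Wash the beads and reduce with 4 mM TCEP for 45 minutes. Measure the liberated 2-thiopyridone in the supernatant at 343 nm, convert to concentration using ε = 8,000 M⁻¹cm⁻¹, and multiply by volume over bead mass. Since this recipe can register at most 40 nmol/mg, verify that extra reporter gives no further increase.

Multiply the saturated value by the milligrams of beads to be conjugated, and base the hapten charge on that product.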